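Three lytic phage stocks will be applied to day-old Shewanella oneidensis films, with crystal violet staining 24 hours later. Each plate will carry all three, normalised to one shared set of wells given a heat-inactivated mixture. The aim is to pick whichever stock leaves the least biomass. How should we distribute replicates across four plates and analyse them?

The analysis rests on a reference that might be active, and such references distort effect sizes. In transfection work, a control protein that kills cells makes the test protein seem safer than it is. Heated phage stock can likewise add biofilm and exaggerate removal. Findings vary among labs, so check it against plain medium whenever percentage removal is the question.

Here you want only an order, and all three stocks share a denominator. Raising it rescales them equally and cannot change the winner. Keep the design.

1. Seed each plate from an independent culture.
2. Randomise six wells per group on each plate.
3. Divide blank-corrected means by the shared reference.
4. Compare log ratios with plate as a block, and choose the lowest stock.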